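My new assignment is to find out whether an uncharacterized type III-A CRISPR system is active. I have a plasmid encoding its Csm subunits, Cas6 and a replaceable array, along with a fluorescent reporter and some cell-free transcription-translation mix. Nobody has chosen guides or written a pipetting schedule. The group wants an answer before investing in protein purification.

The expensive mistake would be calling a working system dead. My instinct is to let such a large complex assemble before giving it a target, as people do to strengthen Cascade repression. With Csm, though, that can remove the repression altogether. Perhaps it cannot keep up with new transcripts in aging extract, but that explanation is untested. All my plasmids will go in at time zero.

Guide position could also fool me, since a late target may show nothing. I will pick several sites early in the transcript, without flanks that pair with the crRNA tag, and include nontargeting and template-strand controls.

I will use 1 nM effector plasmid and 0.5 nM reporter, plus 0.2 nM polymerase plasmid and 0.5 mM IPTG if expression is by inducible T7. Reading starts immediately and lasts 16 hours at 29°C. My endpoint measure, over three independent experiments, is (targeting − blank)/(nontargeting − blank), where the blank is mix alone.

These defaults have narrow support, so I can compare schedules once a guide works. If none does, I will try more early sites and report the result as inconclusive.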